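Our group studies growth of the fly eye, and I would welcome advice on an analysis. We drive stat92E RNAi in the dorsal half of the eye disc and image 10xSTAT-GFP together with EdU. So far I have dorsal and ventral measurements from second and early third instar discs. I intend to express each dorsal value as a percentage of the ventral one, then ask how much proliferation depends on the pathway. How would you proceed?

I would hold off on those percentages until you know the ventral half is normal. In the wing disc, JAK/STAT restrains expression of its ligand Unpaired (Upd). Cells depleted of Stat92E or the receptor Domeless release extra ligand, overstimulating their neighbours enough to alter fate. If that happens in your eye discs, the percentages will mix dorsal loss with ventral gain. The feedback cannot be assumed in another tissue, so test it.

1. Collect driver and reporter controls without RNAi at each age, and image them identically. For background-corrected GFP and for EdU, divide dorsal by control dorsal and ventral by control ventral. Ventral GFP reliably above one rules out your internal baseline. Plot it against distance from the midline, as there is no known range to rely on.

2. Ask whether inhibition raises ligand expression. Perform upd in situ hybridization across your stages, looking for stronger or lingering transcript in depleted cells. Examine stat92E mutant clones as an independent check.

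3. If upd rises, change inhibitors. Domeless lacking its intracellular domain blocks signalling while capturing ligand, which receptor RNAi cannot do. Measure the dorsal block again, because it may be weaker.

4. Score ventral patterning against controls. The wing readouts are reduced mirror and ectopic Nubbin, but you need eye markers, such as Elav for photoreceptors at later stages.

5. If ventral changes appear, reproduce them with domeless RNAi and then add the truncated receptor. Pick a hairpin against the missing intracellular portion so the trap is spared. Changes caused by escaping Upd should recede.

Be cautious about swapping halves as a control, since regions can differ in their need for the pathway. Posterior wing cells, for example, particularly depend on it for survival and cycling.

If ligand expression and the ventral measurements all match controls, your original percentages are reasonable.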